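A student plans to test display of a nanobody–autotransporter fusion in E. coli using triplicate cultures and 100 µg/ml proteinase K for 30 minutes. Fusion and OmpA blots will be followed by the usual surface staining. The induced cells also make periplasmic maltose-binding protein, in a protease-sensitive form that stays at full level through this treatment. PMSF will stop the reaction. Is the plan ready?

Reading location from digestion is risky whenever the enzyme can stray and the control is hardier than the protein under test. Some fusions make the envelope leaky, and OmpA then persists while internal protein is consumed, inflating apparent display.

That error requires protease to reach the periplasm. These same induced cells contain a soluble, readily digested protein there, and it survives completely. Leakage therefore cannot explain a substantial loss of fusion.

The plan can run as written. Divide treated by mock fusion signal for each culture, read a reproducible fall as surface exposure, and proceed to the scheduled staining.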